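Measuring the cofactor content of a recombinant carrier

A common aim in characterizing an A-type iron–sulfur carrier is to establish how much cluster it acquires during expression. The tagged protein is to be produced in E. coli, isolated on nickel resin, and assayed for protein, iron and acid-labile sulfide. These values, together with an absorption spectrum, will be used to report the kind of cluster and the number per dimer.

Begin by dividing one cell pellet and purifying the portions with and without air, keeping buffers, temperature and timing alike. Excluding oxygen is not always the safer course. It suits mouse His-ISCA2, but mouse His-ISCA1 can precipitate anaerobically and yet emerges from an aerobic purification with close to one transferable [2Fe–2S] cluster per dimer.

Examine the spectra first, because air can alter a cluster's type or ligands while the protein remains loaded. Where they disagree, default to the anaerobic sample. Where they agree, adopt the route that recovers more soluble holoprotein. Where only the aerobic portion survives, establish the cluster type separately, for example by Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cells. The atmosphere for later assays is an independent choice.

Laboratories report differing occupancy and transfer for ISCA1, so measure both. If your sample precipitates, you may write that it "precipitated during anaerobic purification." Writing that "cluster reduction caused precipitation" would go too far, as would assigning the mitochondrial cluster. Report your stoichiometry as that of the recombinant protein, and name the atmosphere used.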